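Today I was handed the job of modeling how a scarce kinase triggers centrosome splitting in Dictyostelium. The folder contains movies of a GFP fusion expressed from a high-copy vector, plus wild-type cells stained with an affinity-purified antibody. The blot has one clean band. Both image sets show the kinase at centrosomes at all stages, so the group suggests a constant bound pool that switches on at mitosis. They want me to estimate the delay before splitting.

My estimate depends on that constant pool. If the kinase arrives just before splitting, I need a recruitment term, and I would otherwise mistake recruitment for activation.

Do these images establish constancy? High expression can keep a transient protein on the centrosome. The antibody could be seeing a permanent coiled-coil protein hidden in the same band. Both faults produce apparent permanence, so I cannot use either result to vouch for the other. I need native timing first.

1. I will flank codon-optimized mNeonGreen and a resistance cassette with the final 500–700 coding base pairs, without the stop codon, and 500–700 downstream base pairs. The fusion gets no added promoter. I will linearize, transform and confirm replacement by genomic PCR.
2. If it is dim, I will use two mNeonGreens with a flexible linker and different codons to limit recombination. Raising expression would bring back my original problem.
3. I will compare growth, development and mitotic duration with the parent. Normal growth can hide a slow early mitosis, which would distort my delay.
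4. I will coexpress red tubulin, taking interphase microtubule breakdown as zero and spindle elongation as anaphase.
5. Log-phase cells will spend the night in low-fluorescence medium, refreshed before filming with 2 mg/mL ascorbic acid. I will record random fields by spinning disk, taking about ten slices, 0.3 µm apart, every 15 seconds.
6. I will score arrival, splitting and departure. With event time t, anaphase onset A and cytokinesis C, early events become t/A and late ones (t−A)/(C−A). Negative values precede mitosis. I will report means, standard deviations and cell counts.
7. I will check that the share of positive unsynchronized cells roughly matches the share of the cycle occupied.

A healthy knock-in will supply the model's input, although undetectable signal still allows a faint pool. Evidence for the cross-reaction explanation is thin, so I would stain depleted cells before asserting it. I can report the delay from arrival to splitting, but activation needs its own measurement.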